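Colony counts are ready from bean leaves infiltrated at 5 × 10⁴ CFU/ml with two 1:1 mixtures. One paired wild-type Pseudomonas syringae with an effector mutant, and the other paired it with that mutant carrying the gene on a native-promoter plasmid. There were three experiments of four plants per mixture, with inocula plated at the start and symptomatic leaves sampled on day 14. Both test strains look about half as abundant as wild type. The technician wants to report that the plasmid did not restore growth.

A negative result can mislead when leaves are taken during rapid growth or at the start of the plateau, because plasmid rescue may appear long after the defect. These leaves were taken on day 14, which at this dose in bean is already the late plateau. The ordinary analysis applies.

1. Begin with how the counts arise. If the test strain starts at T₀ and multiplies by a factor a, the leaf yields T = aT₀. Wild type in that leaf yields W = bW₀.

2. Solve for relative growth. The competitive index is CI = a/b = (T/W) ÷ (T₀/W₀). Leaf area and shared extraction losses cancel.

3. Take log CI for each plant, because variation in growth is multiplicative. Equal performance gives zero, and a twofold deficit gives about −0.3 in base 10.

4. Estimate each strain's mean and confidence interval, treating experiment as a block. Confirm that the mutant lies below zero, so there is a defect to rescue.

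5. Compare the plasmid strain with the mutant, and then with zero. No significant improvement means no detectable rescue. Improvement that stays below zero means partial rescue, and improvement to around zero is consistent with full rescue.

6. If the calculation bears out the technician's impression, report no detectable rescue by this construct at day 14. Give the interval for the difference, which shows how much rescue could have gone unnoticed.

That conclusion concerns the construct and leaves the gene's role open. To pursue it, check plasmid retention and an empty-vector control. Then compete wild type carrying the construct against plain wild type in leaves and in rich medium. A cost confined to leaves suggests an infection-specific effect, whereas a cost in medium suggests general burden or toxicity. Independent deletions with the same phenotype would support the gene's role, and a single chromosomal copy is a reasonable next test.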